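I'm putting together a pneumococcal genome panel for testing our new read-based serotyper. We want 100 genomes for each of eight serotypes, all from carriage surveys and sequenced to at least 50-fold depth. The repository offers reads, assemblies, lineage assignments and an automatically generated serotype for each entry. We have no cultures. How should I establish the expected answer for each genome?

The tempting choice is that ready-made serotype, which would mean marking one program against another's archived output. Archived results don't necessarily survive a rerun. Where they fail in a consistent direction, a newcomer that gets those samples right appears to have a consistent bug.

This happens with Salmonella serovars, where the unexplained gap between stored and local calls can account for most of a second tool's apparent mistakes. I can't say that your repository has the same trouble. If it does, you would underrate your serotyper, and might even adjust it to reproduce wrong labels.

Treat the repository's call and your own run of its program as two separate sources. Run that program and another established typer on all 800 genomes, calculate agreement for every pair of sources, and see whether conflicts collect on one alternative serotype. Put probable mixtures to one side.

For each disputed group, build a tree of the capsule genes that distinguish the two types, including undisputed genomes and references confirmed with antisera. Cluster core allele profiles too, and gene content separately. Don't let a lineage's usual serotype cast the deciding vote, because closely related pneumococci can carry different capsules.

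Change the expected answer where your local calls, the capsule tree and the clustering agree against the stored one. Mark the remaining disputes unresolved, and report your tool's concordance with and without them.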